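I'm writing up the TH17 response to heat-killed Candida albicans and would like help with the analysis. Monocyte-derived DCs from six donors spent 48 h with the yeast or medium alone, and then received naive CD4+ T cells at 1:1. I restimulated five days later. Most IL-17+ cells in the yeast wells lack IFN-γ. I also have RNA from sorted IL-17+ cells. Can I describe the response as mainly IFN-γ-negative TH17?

Calculate the co-producer fraction separately for each donor, dividing IL-17+ IFN-γ+ cells by all IL-17+ cells, since your description rests on that number. Show total IL-17+ frequency beside it, paired with the medium control, so readers can see both the size and the character of the response.

This fraction can mislead when T cells join DCs only a few hours after stimulation. The DCs have not yet activated TGF-β, so IFN-γ co-production is inflated. Yours had 48 h with the yeast, which allows for that delay. You can take the staining at face value without repeating the cultures.

Use your RNA to measure IL10, MAF and PTGDS for the non-pathogenic signature, and IFNG, TBX21, IL1R1 and CXCL3 for the pathogenic one. Treat donors as the replicates throughout.

Then write, "DCs primed for 48 h with heat-killed C. albicans induced mainly IFN-γ-negative TH17 cells." If the transcripts agree, describe them as a non-pathogenic expression profile, bearing in mind that markers cannot establish how the cells behave in vivo.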